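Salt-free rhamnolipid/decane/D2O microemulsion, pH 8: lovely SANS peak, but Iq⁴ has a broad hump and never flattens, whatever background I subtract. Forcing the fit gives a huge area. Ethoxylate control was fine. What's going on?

My best bet is extra scattering from the surfactant film itself. Porod analysis assumes one blurred contrast step, but bulky, hydrated rhamnose heads probably add a layer of their own. Salt-free di-rhamnolipid, charged at pH 8, may have no Porod region at all, so forcing the fit inflates the area. The hump's exact origin is uncertain without contrast variation.

I'd work through these in order:

1. Plot (I − B)q⁴exp(q²t²) against q, where B is the background and t the roughness. If the hump survives plausible values of both, abandon the Porod fit rather than narrowing its window.
2. Test for charged droplets, whose repulsion alone can give that lovely peak. For spheres, the first Iq⁴ maximum lies near qR = 2.7. If that radius and your dispersed volume fraction predict roughly the observed peak spacing, fit polydisperse core-shell spheres with a Hayter-Penfold structure factor. The area is then 3φ/R, using the core's volume fraction and radius.
3. Multiple scattering can distort the peak, though it is unlikely to explain the hump. If a thinner cell changes the shape, use the thinner cell.

If you can make another sample, try pH 6 with 3% KCl. Provided it stays single-phase, a vanishing hump implicates headgroup charge, but its area cannot stand in for yours.

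Without a plateau or a stable droplet fit, report the Teubner-Strey spacing d and correlation length, and withhold the roughness and Porod area. For a bicontinuous sample, S/V ≈ 14φ(1 − φ)/d gives a model-dependent estimate, with φ the oil fraction of oil plus water. Or estimate the area from composition, assuming an area per molecule of roughly 60 to 100 Å².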